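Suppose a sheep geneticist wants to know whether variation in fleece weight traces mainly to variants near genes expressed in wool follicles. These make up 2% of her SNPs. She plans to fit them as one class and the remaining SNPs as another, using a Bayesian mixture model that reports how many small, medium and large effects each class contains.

**1. Would 2,000 small effects in the remainder show that her gene list is incomplete?**

No. BayesRC, a model of this kind, can fit hundreds to thousands of mostly tiny effects outside an annotation containing all the causal variants. That is known from simulated cattle traits, and the amount in sheep is not established. Her count could be this leakage, true signal or a mixture.

**2. What should she compare the count with?**

She needs the count a complete list would produce. She should simulate several fleece traits on her flock's genotypes, drawing causal variants only from the follicle class, matching heritability and sample size, and varying effect numbers and sizes. She then refits with unchanged settings, and repeats with progressively more causal variants in the remainder.

**3. How does the comparison decide her conclusion?**

She lists every scenario that matches her counts. If follicle-only traits also yield around 2,000, she declares the list neither complete nor incomplete. If they yield far fewer, she follows up the surplus as possible signal elsewhere.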